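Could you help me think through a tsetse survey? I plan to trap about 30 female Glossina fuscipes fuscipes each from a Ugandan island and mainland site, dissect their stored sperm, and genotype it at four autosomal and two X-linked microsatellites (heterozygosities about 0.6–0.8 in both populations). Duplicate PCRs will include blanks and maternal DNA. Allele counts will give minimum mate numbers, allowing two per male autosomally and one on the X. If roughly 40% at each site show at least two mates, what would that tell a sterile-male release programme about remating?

It would tell the programme that remating is common at both sites, with about two in five females storing sperm from more than one male, so its planning should not assume a single mating.

Allele counting does miss a second male who shares enough alleles with the first, but your panel makes that rare. To escape detection, two males must match at both X-linked loci and show no more than two alleles between them at each of the four autosomal loci. At your heterozygosities, the chance is roughly 0.2–0.4 per X-linked locus and 0.2–0.6 per autosomal locus. For unrelated males and roughly independent markers, that multiplies to about 2% at worst, moving your 40% to perhaps 41%. Diversity is similar in both populations, so the island is no special concern. Your maternal samples, blanks and duplicates also guard against spurious extra alleles.

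Sampling sets the precision. Twelve of 30 gives a 95% interval of roughly 23–59%, enough to establish frequent remating, though not to show that the sites have identical rates.

For releases, this means that a female who mates with a sterile male may also carry fertile sperm, and that a wild-mated female may still accept a sterile male. The programme should model remating across that range and keep sterile males abundant over time. The cost in suppression will depend on how well their sperm competes, which storage alone does not measure.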